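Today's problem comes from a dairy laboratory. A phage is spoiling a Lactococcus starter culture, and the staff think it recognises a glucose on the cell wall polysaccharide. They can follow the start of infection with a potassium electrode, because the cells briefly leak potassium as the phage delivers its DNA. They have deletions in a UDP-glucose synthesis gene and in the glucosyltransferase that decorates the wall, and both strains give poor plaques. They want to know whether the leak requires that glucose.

A cell can carry far more receptors than it takes to start a leak. Now consider what each deletion does. Removing the transferase blocks attachment of glucose. Removing a supply enzyme may leave a trickle of precursor, and a few decorated sites could give a nearly normal trace. You might then wrongly declare glucose dispensable.

So build your negative control on the transferase deletion, and treat the supply mutant as a possible responder. Poor plaques validate neither strain, since plaques reflect hours of growth and the electrode reports on minutes.

Pilot both strains and the parent at your intended dose and duration, with and without phage, in at least three independent runs. Zero each trace at addition, subtract untreated drift, and divide the mutant's initial slope by the parent's. Accept a control only if it matches its untreated trace. If only the supply mutant responds, analyse its wall for leftover glucose.

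This caution comes from colicin N in E. coli, and not every supply mutant is leaky. Your pilot tells you what holds in Lactococcus.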